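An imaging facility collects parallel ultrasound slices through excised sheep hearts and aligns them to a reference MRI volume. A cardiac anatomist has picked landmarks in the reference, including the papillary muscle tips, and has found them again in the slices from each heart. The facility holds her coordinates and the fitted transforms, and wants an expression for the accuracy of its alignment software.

The natural first attempt is to send her slice mark h through the fitted mapping T and measure its distance from reference landmark a. But h comes from a human choice of slice and position. Adding and subtracting the true mapping G gives

T(h) − a = [T(h) − G(h)] + [G(h) − a].

The first vector belongs to the software. The second belongs to the anatomist and can be several times longer. Repeated marking exposes her scatter but leaves any consistent offset hidden.

Separating the terms requires G, so construct it. Reslice the MRI at your usual angle and spacing, apply realistic shifts, rotations and warps, alter the contrast, and save the transforms. Each landmark now has a known slice position s. Register this stack with unchanged settings, and have her mark the unregistered slices blind.

Report three distributions in millimetres: annotator error |G(h) − a|, software error |T(s) − G(s)|, and combined error |T(h) − a|. Real hearts supply only the last. If it resembles her simulated error, the evaluation probably cannot resolve anything finer. The software figure is optimistic, because the simulation shares the reference's anatomy.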